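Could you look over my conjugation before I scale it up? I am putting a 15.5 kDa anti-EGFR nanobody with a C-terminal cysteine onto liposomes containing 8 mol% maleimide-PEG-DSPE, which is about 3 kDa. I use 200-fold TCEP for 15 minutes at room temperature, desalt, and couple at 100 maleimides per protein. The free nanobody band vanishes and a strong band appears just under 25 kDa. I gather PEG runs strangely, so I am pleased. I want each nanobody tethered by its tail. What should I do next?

Hold off on scaling up, because that band may carry three lipids. The attachment number is roughly (conjugate mass − nanobody mass) / lipid mass, and (24.5 − 15.5) / 3 is three. PEG can distort migration, but your reduction can also open the buried disulfide, exposing two additional thiols to a dense maleimide surface. You want a band near 18.5 kDa. The first two changes below matter most.

1. Make the reduction milder. Give one aliquot 200-fold TCEP for 5 minutes at room temperature and another the same excess for 15 minutes on ice. Treat a third your current way as a harsh reference. Spin desalt each as soon as its time is up.

2. Prepare liposomes with 4 mol% maleimide-PEG-DSPE plus 4 mol% methoxy-PEG-DSPE, so total PEG stays constant. Try each aliquot on these and on your 8% liposomes. At only 1–2% maleimide, you risk wasting over half your protein.

3. Keep your 100:1 ratio, and couple at pH 7.4 for 2 hours at room temperature followed by a night at 4 °C. Quench with 100-fold cysteine over maleimide.

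4. Run SDS-PAGE before dialysis, including a lane of free nanobody. Look for one, two and three anchors near 18.5, 21.5 and 24.5 kDa. Anything around 30 kDa suggests dimer.

5. Calculate both conjugated / (conjugated + free) and single-anchor conjugate / total conjugate. Pick the condition that keeps both high, bearing in mind that nearly complete coupling should still be achievable. A shift from heavy to light conjugate with gentler TCEP treatment implicates over-reduction. A growing free band means too little reduction or maleimide.

6. Compare binding to EGFR-positive and EGFR-negative cells, and confirm that free nanobody competes.

These starting values rest on limited gel evidence, and disulfide stability differs among nanobodies, so let your own comparison decide. Extra anchors could disturb folding or orientation, but lost binding has not been established. Use mass spectrometry if you need a definite count.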